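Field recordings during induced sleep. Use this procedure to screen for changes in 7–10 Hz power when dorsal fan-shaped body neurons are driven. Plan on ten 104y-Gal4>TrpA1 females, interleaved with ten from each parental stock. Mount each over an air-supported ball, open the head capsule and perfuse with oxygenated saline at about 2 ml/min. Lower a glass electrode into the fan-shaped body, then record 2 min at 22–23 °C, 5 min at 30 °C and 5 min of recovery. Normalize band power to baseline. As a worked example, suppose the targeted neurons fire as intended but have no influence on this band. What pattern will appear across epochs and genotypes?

The warm saline opens TrpA1, but it also warms the whole brain. A rise of 7–8 °C speeds channel and synaptic kinetics by roughly 1.5- to 2-fold and engages the fly's own heat sensors. This could readily move power into or out of a narrow band, and normalising to baseline will not remove the change. However, both parental stocks receive the same warming. To mimic a driven response, heat would have to affect the cross substantially differently from both parents for reasons unrelated to the targeted neurons, which is unlikely with comparable backgrounds.

Warming also acts on the apparatus. It shifts electrode junction potentials, lowers pipette resistance and can release bubbles from oxygenated saline. Junction drift is far slower than 7 Hz, the resistance change of roughly 15% matters little with a high-impedance amplifier, and bubbles produce recognisable broadband transients. None of these depends on genotype, and interleaving distributes them across the groups.

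The ball allows movement, which can contaminate the recording. If the driven flies become still while warm controls keep walking, their apparent power could differ without any change in a neural rhythm. This would require movement artefact to supply an appreciable share of the band. With a fixed head and a local electrode it should be secondary, and it would show up as broadband power coinciding with walking bouts.

The expected pattern is therefore three approximately overlapping time courses. Each starts at 1 by construction, may rise or fall together with the others at 30 °C, and returns towards baseline on cooling, possibly with some shared lag or drift. The direction of the thermal change cannot be predicted from the details given. There may be an effect of epoch, but there should be no genotype-by-epoch interaction. The screen will correctly read as negative, provided a hit is defined as a change in 104y>TrpA1 flies that differs from the change in both parental controls.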